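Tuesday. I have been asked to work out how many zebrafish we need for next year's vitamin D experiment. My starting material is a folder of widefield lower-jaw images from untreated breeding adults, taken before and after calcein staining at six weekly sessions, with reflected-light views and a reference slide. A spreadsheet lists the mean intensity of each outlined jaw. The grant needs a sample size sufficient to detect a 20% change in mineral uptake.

First I must remeasure the jaws with the breeding tubercles cut out. Their dead keratinized tips take up calcein, can fall off within a day, often after spawning, and only stain again after 7–14 days. The spreadsheet therefore mixes skin turnover into both the mean and the variance, and subtracting prestain values won't undo that.

For each fish, male or female, I'll align all six sessions and mark the disc and row on both sides, using reflected light to catch unstained ones. Everything ever marked, widened to cover its glow, becomes one exclusion zone. Bone and background regions go outside it.

Then F = (mean bone − mean background) / mean reference, and uptake is F after staining minus F before. For 80% power at a two-sided 5% level, I need roughly 16 × (SD / difference)² fish per group, using the between-fish SD and 20% of corrected mean uptake.

I don't know how much tubercles contribute, so I'll calculate it both ways and request sections to confirm that my retained region labels only bone.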